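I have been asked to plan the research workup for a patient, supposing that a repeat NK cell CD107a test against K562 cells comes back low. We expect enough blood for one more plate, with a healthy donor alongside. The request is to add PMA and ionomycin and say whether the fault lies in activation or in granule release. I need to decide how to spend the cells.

A CD107a signal is the end of a chain that runs from binding through signalling to fusion, and the drugs stand in for only part of it. Cultured mouse killer T cells given PMA/A23187 make lots of CD69 yet degranulate weakly, and still need antigen and LFA-1 to respond well to ICAM-bearing targets. NK cells recognise targets differently, but I should be ready for a similar reliance on contact. Even the T cell results depend on the lab, so my donor wells must tell me.

I will give both samples medium, drugs, K562, and drugs plus K562, each with anti-LFA-1 or isotype, and stain CD107a and CD69. I will also stain the K562 for ICAM-1 and reserve some NK cells.

If the donor peaks on drugs alone and the patient stays low, the granule pathway is a fair suspect. If K562 adds a lot, I will use the reserve for two-colour conjugates, dividing double positives by all NK events. Fewer conjugates would show a contact problem without clearing the granules. In that branch, I will name no faulty step until I have the count.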